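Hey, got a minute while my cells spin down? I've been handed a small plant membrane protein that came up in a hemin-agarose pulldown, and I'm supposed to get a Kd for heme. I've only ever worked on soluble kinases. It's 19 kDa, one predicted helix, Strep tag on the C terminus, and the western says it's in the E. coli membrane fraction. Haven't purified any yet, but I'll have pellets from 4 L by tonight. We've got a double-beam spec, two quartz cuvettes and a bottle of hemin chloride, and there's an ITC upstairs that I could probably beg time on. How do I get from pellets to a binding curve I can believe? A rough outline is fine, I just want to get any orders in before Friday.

I'd purify it in DDM, with a portion in Triton X-100 as a check, and do a difference titration on your double-beam. Skip ITC for now, as hemin aggregation and detergent make the heats hard to interpret. Order 5 g DDM, low-peroxide Triton, Strep-Tactin resin, desthiobiotin (biotin for XT resin), protease inhibitors, desalting columns, concentrators and a BCA kit, and book an ultracentrifuge.

1. Lyse in 50 mM HEPES pH 7.5, 150 mM NaCl. Clear at 10,000 g, then pellet membranes at 100,000 g for an hour.
2. Solubilize at about 5 mg/mL total protein in 1% DDM (or 1% fresh Triton) for an hour at 4°C, then spin again.
3. Purify in 0.03% DDM (or 0.1% Triton), elute with 2.5 mM desthiobiotin, and gel filter or desalt. Avoid DTT and imidazole, which interact with heme. Scan the protein for heme already bound.
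4. Dissolve hemin fresh in 0.1 M NaOH, spin it and keep it dark. Quantify a dilution in NaOH at 385 nm, using 58.4 per mM per cm.
5. Put 2 to 5 µM protein in one cuvette and matched buffer in the other. Add hemin equally to both in 0.5 µM steps, up to about three equivalents, scanning 300 to 700 nm once each reading settles.
6. Fit the Soret difference against total hemin with the quadratic binding equation. Repeat at another protein concentration and with a second prep.

The big difference from kinases is that micelles take up heme themselves, so match the detergent carefully and report an apparent Kd at that concentration. Spin concentrators enrich detergent too, so concentrate as little as possible. Even a mild detergent may change how a single-pass protein coordinates heme, so compare the bound Soret in both, and titrate and report both if they differ. Triton absorbs at 280 nm, so measure that protein by BCA.

I'd believe a curve that saturates at a sensible stoichiometry, with a Soret distinct from hemin in detergent and no comparable signal from an unrelated membrane protein. That control matters because hemin-agarose also catches merely hydrophobic proteins. If the curve has a sharp corner, you only have an upper limit on Kd, so move to tryptophan quenching in DDM at lower protein concentration, if it has a tryptophan, or competition with apomyoglobin.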